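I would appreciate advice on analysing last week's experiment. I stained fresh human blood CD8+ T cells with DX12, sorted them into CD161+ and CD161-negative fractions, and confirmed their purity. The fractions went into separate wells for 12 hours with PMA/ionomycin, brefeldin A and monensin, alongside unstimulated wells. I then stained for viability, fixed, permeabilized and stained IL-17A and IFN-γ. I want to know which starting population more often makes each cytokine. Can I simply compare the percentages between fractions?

Yes, the direct comparison answers your question. CD161 becomes troublesome when cells are classified by surface staining after PMA/ionomycin. The protein apparently moves inside during activation, so positives are missed, and adding DX12 after permeabilization recovers at least some of them. You classified your cells while they were resting and kept the fractions apart. Each well therefore tells you the starting phenotype, whatever happened to the receptor later.

Gate live single cells, and use the matching unstimulated wells to assess cytokine background. For each fraction, divide the number of IL-17A+ cells by the number of live cells analysed, then do the same for IFN-γ. Subtract the corresponding unstimulated frequency. Compare the two fractions within each donor, treating donors as the independent replicates.

Report sort purity and viability after culture alongside the results, since contamination or unequal survival could affect any sorted comparison. Describe the populations as CD161+ or CD161-negative at the time of sorting. You have no need to repeat the experiment with an intracellular CD161 stain.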